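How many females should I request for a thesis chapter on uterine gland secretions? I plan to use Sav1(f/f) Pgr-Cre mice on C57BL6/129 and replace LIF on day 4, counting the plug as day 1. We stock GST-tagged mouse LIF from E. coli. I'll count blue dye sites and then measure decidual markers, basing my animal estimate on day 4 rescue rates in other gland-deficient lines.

Those rates do not apply to this line. Its uterus responds weakly to progesterone and nears receptivity roughly a day behind schedule. Day 4 LIF fails, and a larger group will not fix that.

Budget for 50 µg LIF intraperitoneally at 09:00 on day 5, followed on day 6 by 100 µL of 1% Chicago Blue in saline intravenously. Include a vehicle group of mutants, since some implant spontaneously. Allow separate animals for decidual markers, pairing day 7 mutants with day 6 controls, and expect reduced Bmp2 and Wnt4.

If the chapter needs markers at control levels, budget for induced diapause in both genotypes. Remove both ovaries on the morning of day 4. Give 2 mg progesterone subcutaneously each day from day 5 through the day before collection. On day 9, give 25 ng estradiol-17β subcutaneously and 50 µg LIF intraperitoneally. Dissolve the steroids in sesame oil. Score attachment on day 10 and decidualization on days 11 and 13.

Calculate group sizes from a small pilot of your chosen schedule, using the female as the unit.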